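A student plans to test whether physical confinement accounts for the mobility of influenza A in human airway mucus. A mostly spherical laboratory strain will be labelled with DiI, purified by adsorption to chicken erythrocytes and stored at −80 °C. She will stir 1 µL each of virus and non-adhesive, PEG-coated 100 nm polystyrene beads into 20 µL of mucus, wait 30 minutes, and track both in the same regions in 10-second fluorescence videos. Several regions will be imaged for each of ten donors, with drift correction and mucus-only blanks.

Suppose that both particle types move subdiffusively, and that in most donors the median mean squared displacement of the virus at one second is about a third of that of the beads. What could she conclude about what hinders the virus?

She could conclude that confinement alone probably does not account for the virus's mobility, and that adhesion to mucus is the likely additional hindrance.

The beads' subdiffusion shows that the mesh restricts even non-adhesive particles of this size. Spherical virions are roughly 100 to 120 nm across, close to the coated beads, so in the same regions they should experience similar confinement. Their threefold lower displacement therefore points to their surface interactions.

Could DiI labelling have changed the virus's size instead? The dye sits within the envelope and adds almost nothing to its diameter. Fragments would tend to move faster, narrowing the gap. Clumps would move more slowly, but would have to make up much of the tracked population to shift the median threefold. That is unlikely with routine labelling, and large clumps would stand out as unusually bright spots, so the comparison holds.

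The experiment does not identify what the virus sticks to. Haemagglutinin binding to mucin sialic acids is the natural candidate, but establishing that would take a separate test.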